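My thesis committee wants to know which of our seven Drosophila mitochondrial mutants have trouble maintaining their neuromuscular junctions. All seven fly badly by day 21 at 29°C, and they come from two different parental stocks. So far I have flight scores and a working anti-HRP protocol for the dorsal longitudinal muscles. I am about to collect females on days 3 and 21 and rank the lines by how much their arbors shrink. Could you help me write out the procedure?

In flies like these, arbors often lengthen or remain level as the synapses on them break down. HRP staining outlines the neuron whether or not its boutons are intact, so ranking by shrinkage could put a badly affected line at the healthy end. Rank by loss of synaptic markers from boutons, which follows the decline far more consistently.

1. Begin with a small pilot to learn the direction and size of the changes. Growth is not guaranteed, and the evidence for it comes from small samples and one allele per gene.
2. Age both parental stocks with the mutants, and score flight on days 3 and 21.
3. At each age, label HRP together with Synapsin for the presynaptic side and dPak for the postsynaptic side. Allow 48 hours at 4°C for the primaries.
4. Image one consistent region of fiber D at 63× and 2.5× zoom, taking thirty slices 1 µm apart from its anterior surface. Traced length depends on how much tissue you sample.
5. Hide the marker channels while tracing neurites and identifying boutons. Otherwise you will overlook boutons whose Synapsin has gone.
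6. Derive one threshold per marker from young controls and keep it fixed. For each fly, calculate 100 × positive boutons / all HRP-defined boutons. These are your primary outcomes.
7. Record length, bouton number and density, which is 1,000 × boutons / length in µm. You need the count because a growing arbor loses density without losing a single bouton.
8. Fit a genotype-by-age interaction for each mutant against its own parental stock, with two-sided tests for length. A parental stock may itself grow longer and sparser with age, leaving the markers to tell it apart from the mutant.

Give your committee each line's marker loss in excess of its background, with flight alongside. That excess supports a maintenance defect even in an expanding arbor, although it does not by itself show that the junction has stopped working.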